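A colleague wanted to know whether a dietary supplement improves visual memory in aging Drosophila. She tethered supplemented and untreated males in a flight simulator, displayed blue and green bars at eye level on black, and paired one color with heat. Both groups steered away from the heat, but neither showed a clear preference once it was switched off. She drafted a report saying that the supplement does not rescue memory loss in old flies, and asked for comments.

The conclusion is premature, because this display can give near-zero memory even in young flies. On black, color memory is strongest about 20° above the eye's equator and can vanish at or below it. Any benefit of the supplement could be hidden. Heat avoidance and pattern discrimination both survive poor placement, so neither validates the assay.

She should level each head under a scaled eyepiece, with the clamp oriented as in the rig, since upward pitch subtracts from frontal retinal elevation. She should then center 20°-high bars at +20°. On a cylinder of radius R, their edges belong 0.176R and 0.577R above the eye.

That angle rests on young females of one strain in one apparatus, so it needs checking in her males. She can test separate untreated flies, including young ones, from −20° to +30° in 10° steps. She should choose by heat-off preference, (safe time − punished time)/total time, and confirm the choice in fresh flies. Only then is it worth repeating the diet comparison.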